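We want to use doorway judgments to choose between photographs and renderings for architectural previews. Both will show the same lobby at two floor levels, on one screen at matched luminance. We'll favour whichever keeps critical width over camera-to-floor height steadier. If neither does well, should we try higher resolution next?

Unequal brightness would be most people's first thought, but you have matched it. Look instead at your benchmark, which scores perception against a number that no viewer supplied. When the reference that people experience departs from the nominal one, such a score can penalise perfectly consistent judgments.

Viewers can locate their eye level far from the vanishing point, differently in different scenes, and raise it as the floor rises. This is unexplained, and no fixed correction works. It could inflate the raised-floor ratio in both formats, leading you to discard two usable previews.

Before adding pixels, measure each viewer's eye height in all four scenes. After the doorway trials, keep posture the same, fix the door width, and average six to ten placements of a line at perceived eye level, half begun high and half low. Convert the line's screen height above each doorway base by multiplying by simulated distance over viewing distance. Divide critical width by the result, and report this ratio with the geometric one for each format.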